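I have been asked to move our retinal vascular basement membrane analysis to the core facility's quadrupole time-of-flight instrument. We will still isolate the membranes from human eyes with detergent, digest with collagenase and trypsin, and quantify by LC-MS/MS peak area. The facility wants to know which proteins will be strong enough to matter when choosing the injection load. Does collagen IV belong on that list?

Most people would start by crossing it off, because the sample spends a day in an enzyme that cuts collagen. That would underpredict it. When the whole digest of these membranes is analyzed, collagen IV remains a leading component by peak area, even though a tryptic search misses most helical fragments. We are keeping the same material, enzymes and kind of quantification, so I should plan for a strong signal.

Its chains can account for about an eighth to a fifth of matrix signal, but I will not promise those figures on a different instrument. I will retain the collagenase supernatant, finish the trypsin digestion in the same tube, and desalt all of it. Pilot injections in triplicate will show whether the load suits the detector. From them I will record collagen IV area divided by total matrix area, along with the α1 to α2 ratio.

That share may understate how much collagen is present, so I will describe it only as signal. Collagen IV goes on the facility's list, and the pilot will set the load.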